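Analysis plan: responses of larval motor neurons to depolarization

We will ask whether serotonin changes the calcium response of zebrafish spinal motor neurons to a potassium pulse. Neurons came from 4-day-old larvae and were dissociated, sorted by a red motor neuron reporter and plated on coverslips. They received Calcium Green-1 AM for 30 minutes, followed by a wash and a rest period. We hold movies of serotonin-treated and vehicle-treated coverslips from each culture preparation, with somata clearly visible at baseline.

These signals arise when AM dye crosses the cell membrane, is trapped by esterase cleavage and brightens on binding calcium. In a whole larva, the delivery route also determines which neurons are labeled. There, one removes only the skin and bathes intact muscle for a full hour, because motor axons are thought to provide selective entry. Here the somata lie directly in the bath, and sorting has already established their identity. Ordinary culture loading is appropriate, and we will use the standard analysis.

1. We will outline reporter-positive somata while blind to treatment, excluding cells that detach or bleb.
2. We will subtract the signal of a nearby cell-free region from every frame.
3. We will compute ΔF/F = (F − F0)/F0, taking F0 from ten resting frames before the pulse.
4. We will average peak responses within each coverslip, then within each treatment for each preparation.
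5. We will report the mean paired difference between serotonin and vehicle with its confidence interval, treating independent culture preparations as the replicates.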